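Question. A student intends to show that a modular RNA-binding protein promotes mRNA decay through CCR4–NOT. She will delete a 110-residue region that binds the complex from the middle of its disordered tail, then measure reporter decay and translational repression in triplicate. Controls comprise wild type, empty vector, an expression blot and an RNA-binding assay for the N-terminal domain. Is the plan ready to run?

Model answer. The design treats one extensive deletion as though it affected only the residues removed. Such a change can also incapacitate an intact element nearby, and the readout looks the same in both cases.

Here a decay element elsewhere in the tail might be disabled, falsely implicating the deleted region and CCR4–NOT. The blot reports abundance and the binding assay reports on a distant domain, so both could look normal. As written, the plan can establish that the mutant is inactive, but is not ready to identify a region or partner.

She should add end-to-end deletions of 10 to 25 residues spanning the region and its two flanks. She should also test nested fragments, tethered to the reporter where they lack the RNA-binding domain. If only a flanking deletion stops decay and a fragment containing that flank suffices, the activity should be reassigned there.

Any inactivating small deletion needs same-length scrambled replacements, assessed separately for decay and repression. An activity that survives probably needs the segment for spacing, while one that is lost probably needs its sequence. Contact mutations against CCR4–NOT come afterwards, if its binding site matches the map.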